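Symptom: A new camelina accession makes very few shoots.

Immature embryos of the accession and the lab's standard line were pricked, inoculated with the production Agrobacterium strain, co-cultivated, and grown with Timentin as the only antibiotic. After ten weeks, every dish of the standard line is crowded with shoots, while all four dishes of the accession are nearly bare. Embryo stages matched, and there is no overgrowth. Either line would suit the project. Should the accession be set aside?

Action: Yes, continue with the standard line. A poor pilot can wrongly condemn camelina embryos when it omits wounding or inoculation, since the two together can produce more shoots than either alone. These embryos received both, and no selective agent suppressed their growth, so any such stimulation is already in the count. The thriving standard line also shows that the media and procedure work. Record shoots per starting embryo for each dish, apply no correction, and list the accession as regenerating poorly under this protocol.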